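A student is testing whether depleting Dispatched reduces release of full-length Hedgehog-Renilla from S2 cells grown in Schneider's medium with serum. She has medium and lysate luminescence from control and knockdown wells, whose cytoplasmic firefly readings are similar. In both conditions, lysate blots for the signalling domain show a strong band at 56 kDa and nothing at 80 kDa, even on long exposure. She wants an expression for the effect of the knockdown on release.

Start with the sources of light. Let S be released protein, M mature cellular protein and P cellular precursor. If all are equally luminescent and only mature protein leaves, the medium-to-lysate ratio is

R = S/(M + P).

The processed fraction is f = M/(M + P), so release relative to mature cellular protein is

S/M = R/f.

These quantities diverge when precursor builds up. That can happen in S2 cells because they make no sterols, and overexpressed Hedgehog may need more cholesterol for self-cleavage than serum supplies. Low R then partly reflects failed maturation, and the remedy is to add cholesterol before and during expression.

Here, however, the 80 kDa precursor is undetectable in both conditions, leaving only the 56 kDa product. Thus P is approximately zero, f is approximately one, and R already estimates S/M. Neither supplementation nor correction is needed.

She should calculate R for each well from background-subtracted activities, scaled to total sample volumes, and report

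relative release = R(knockdown)/R(control),

with its uncertainty across independent replicates.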